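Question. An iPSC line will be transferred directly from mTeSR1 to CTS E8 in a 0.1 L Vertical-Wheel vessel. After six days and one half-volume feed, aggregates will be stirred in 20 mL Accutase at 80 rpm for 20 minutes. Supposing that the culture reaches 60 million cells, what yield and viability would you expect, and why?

Model answer. Measurement follows a step that some cells may withstand better than others. Selective recovery lowers totals and can flatter quality. Similarly, antibody capture can overstate how completely a protein carries its sugars, possibly by missing misfolded molecules.

Here, disintegrated cells are scored as neither live nor dead, so a poor harvest can appear successful. Losses after a medium change depend on the system, but can reach 30–70%. CTS E8 is liable to fall at the worse end, so just under 20 million cells might remain, still over 80% viable.

The harvest must therefore be judged by recovery. Pellet a suspended 3 mL pre-harvest sample, digest gently in 1 mL Accutase for 20 minutes at 37°C, triturate and count. Divide the harvested total by the total this predicts. If the unstirred sample does much better, suspect medium-dependent shear sensitivity before overdigestion.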